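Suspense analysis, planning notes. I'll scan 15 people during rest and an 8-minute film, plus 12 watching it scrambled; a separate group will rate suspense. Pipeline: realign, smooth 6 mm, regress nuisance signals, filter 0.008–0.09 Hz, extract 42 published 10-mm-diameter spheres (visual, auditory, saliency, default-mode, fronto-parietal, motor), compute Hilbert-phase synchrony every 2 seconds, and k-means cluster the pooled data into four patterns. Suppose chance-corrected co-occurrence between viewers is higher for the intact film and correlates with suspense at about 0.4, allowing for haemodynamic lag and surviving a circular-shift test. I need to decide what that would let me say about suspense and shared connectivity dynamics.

I'll trace the signal from the film onwards. A scene drives neural activity, which becomes a delayed BOLD response mixed with motion and breathing. Realignment and nuisance regression remove much of that contamination. Viewers might still move or hold their breath together at tense moments, but the residue would have to repeatedly push different people into the same 42-region pattern. I think that is unlikely to dominate, and I can check it against the motion traces.

Smoothing and sphere averaging discard fine spatial detail, and filtering keeps fluctuations lasting roughly 11 to 125 seconds. The Hilbert step discards amplitude, while clustering reduces each time point to one of four labels. Could these steps manufacture agreement? They do create long runs of the same label, so my 240 or so time points are far from independent. But pooled clustering only supplies common labels, without aligning their timing between people. Chance correction handles how common each label is, and circular shifting preserves the slow autocorrelation. I therefore have little reason to dismiss the 0.4 as a processing artefact.

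What survives is the tendency of viewers to occupy the same coarse pattern at the same time. Regions responding together to the film can produce that without communicating more, and suspense may travel with music or editing. Scrambling retains much of the sensory content, which argues against sensory input alone, although it disrupts comprehension as well as suspense. These points would matter for a causal claim, but they leave the association intact.

I could therefore say that viewers shared time-varying phase-synchrony patterns more during the intact than the scrambled film, and that this sharing was moderately greater at moments independently rated as more suspenseful, with a correlation of about 0.4. I would present that as an association within this film, consistent with suspense helping to align viewers' connectivity dynamics.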